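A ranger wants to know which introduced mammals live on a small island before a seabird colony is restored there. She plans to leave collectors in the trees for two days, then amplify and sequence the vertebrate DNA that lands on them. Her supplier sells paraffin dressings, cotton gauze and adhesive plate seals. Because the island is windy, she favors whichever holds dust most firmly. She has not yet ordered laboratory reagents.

**Should grip decide her choice?**
No. The DNA must also extract and amplify cleanly. Plate seals give stubborn off-target bands, and paraffin's tackiness does not bring longer species lists.

**What should she order?**
She needs dry sterile cotton gauze together with DNeasy Blood & Tissue. This can roughly double the taxa compared with paraffin, but cotton with another kit may gain almost nothing.

**How can she confirm that locally?**
The evidence is limited, so she should hang equal-sized collectors side by side, randomize kits and compare wild taxa per collector.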